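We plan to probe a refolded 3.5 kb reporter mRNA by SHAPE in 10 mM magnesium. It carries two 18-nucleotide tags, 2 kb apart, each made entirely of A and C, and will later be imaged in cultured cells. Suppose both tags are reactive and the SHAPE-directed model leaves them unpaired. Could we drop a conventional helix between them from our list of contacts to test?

You would be discarding a candidate for lacking the usual signature, which is risky wherever true cases can lack it too. Functional long-range pairings can look reactive in refolded RNA, probably because they form only momentarily or with protein support. That is ordinarily a reason to consult a fold without SHAPE.

For a helix to be hidden, however, its strands must be able to pair. Adenine needs uracil and cytosine needs guanine, and neither tag supplies either partner. They can't form G–U wobble pairs either. Removing the restraints could not produce a conventional helix between them.

So yes, accept the model on this point, cross that contact off, and proceed to imaging.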